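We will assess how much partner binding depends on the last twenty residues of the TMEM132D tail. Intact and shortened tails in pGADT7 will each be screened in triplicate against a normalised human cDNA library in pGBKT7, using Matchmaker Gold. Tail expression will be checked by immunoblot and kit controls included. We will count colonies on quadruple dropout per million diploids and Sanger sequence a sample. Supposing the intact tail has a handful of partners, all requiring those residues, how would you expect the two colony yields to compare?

Colony yield measures binding only if most colonies need an interaction to grow. The standard Matchmaker screen achieves this by putting one bait on the Gal4 DNA-binding domain in pGBKT7, checking that it does not activate transcription alone, and screening a library fused to the activation domain in pGADT7. Library proteins in that orientation seldom reach the reporter promoters unaided.

Here the orientation is reversed, so every library protein is delivered to those promoters. Any insert that acts as an activation domain can switch on HIS3 and ADE2 regardless of the tail. Such inserts are common, including transcription factor fragments, acidic segments and fortuitous out-of-frame peptides. Quadruple dropout does not remove strong autoactivators, because both reporters respond to the same fusion. Neither tail immunoblots nor kit controls test for this.

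To obscure the comparison, autoactivators need only outnumber true partner clones. As a rough estimate, if 0.1 to 1% of the library activates strongly enough, it will give 1,000 to 10,000 colonies per million diploids. A handful of partners in a normalised library of ten thousand or more genes, allowing for reading frame and insert coverage, might give a few to a few tens per million. Losing all of those would barely alter the total, and a sequenced sample would consist mostly of autoactivators.

Both tails should therefore give high and nearly indistinguishable yields, even though every real partner requires the last twenty residues. Mating the library to empty pGADT7 should give about the same number and would expose the background. The better design is to put the tails in pGBKT7, test each for autoactivation, and screen an activation-domain library. Recovered partners should then be retested individually against the intact tail, the shortened tail and empty vector to establish their dependence on those residues.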